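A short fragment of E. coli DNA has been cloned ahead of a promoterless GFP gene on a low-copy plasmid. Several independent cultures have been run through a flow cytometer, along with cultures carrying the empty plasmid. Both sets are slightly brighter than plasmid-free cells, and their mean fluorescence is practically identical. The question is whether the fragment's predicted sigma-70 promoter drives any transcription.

The empty plasmid reads E, its own background. The fusion reads F = B + P, where P is promoter output and B is background with the insert present. Thus F − E = P + (B − E). If the insert lowers background, perhaps by blocking read-through, the bracket can cancel P, however many cells you count.

To measure B, inactivate every reporter-facing promoter with a −10 point substitution, preserving length and junctions. This mutant reads M ≈ B, so P ≈ F − M. Until M is measured, equal fluorescence leaves weak activity unresolved.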